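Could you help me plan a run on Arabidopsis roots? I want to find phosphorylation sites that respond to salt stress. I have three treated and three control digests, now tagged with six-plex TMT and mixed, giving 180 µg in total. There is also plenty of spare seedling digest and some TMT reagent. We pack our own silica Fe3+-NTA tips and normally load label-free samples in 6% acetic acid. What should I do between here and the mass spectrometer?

Change your loading buffer before you commit the roots. Once phosphopeptides carry TMT, 6% acetic acid can be too stringent, and many may run straight through the tip. Moving to TiO2 is no sure escape, since it loses labeled phosphopeptides too.

Rehearse with your spare digest, as follows.

1. Label and desalt it. An unlabeled rehearsal would miss the loss you are looking for.
2. Bring 250 µL of glacial acetic acid to 50 mL with water, leaving out acetonitrile. Check that this 0.5% solution reads about pH 3.0.
3. Halve the labeled digest. Use the new solution to equilibrate one charged tip and to dissolve and load one half. Use your 6% buffer for the other half on a second tip.
4. Wash each tip with 1% trifluoroacetic acid in 80% acetonitrile, followed by 0.5% acetic acid. Save each tip's flow-through and washes.
5. Elute with 200 mM ammonium dihydrogen phosphate, and desalt.
6. Dry and desalt the saved liquids, then enrich each set again using 0.5% acetic acid.
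7. Compare the first eluates for phosphopeptide counts, specificity and precursor areas of shared peptides. For each peptide, also calculate E/(E+F), where E and F are its areas from the first and second enrichments.

That fraction flatters your recovery, because anything that fails to bind twice goes uncounted. If you need an absolute value, compare TMT-labeled standards spiked in before enrichment with the same amount spiked in afterward. Neither a pure eluate nor tidy salt-to-control ratios will tell you how much escaped.

Next, multiply your normal input by unlabeled recovery over labeled recovery to see whether 180 µg is enough. Then process the roots with the mild buffer, provided the rehearsal supports it, and keep their flow-through too.

This advice rests on human cell digests, and 0.5% may not be the optimum, so the plant rehearsal is worth the time.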